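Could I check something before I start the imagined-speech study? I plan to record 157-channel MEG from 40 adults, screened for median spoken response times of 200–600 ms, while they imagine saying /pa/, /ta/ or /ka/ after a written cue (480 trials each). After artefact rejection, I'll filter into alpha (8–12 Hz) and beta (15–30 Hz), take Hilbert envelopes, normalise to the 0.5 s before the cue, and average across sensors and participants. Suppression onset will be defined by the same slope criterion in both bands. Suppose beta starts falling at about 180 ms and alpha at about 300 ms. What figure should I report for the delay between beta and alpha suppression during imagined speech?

Let's draw the two envelopes and ask what could separate them besides a real timing difference. We are averaging people with different response speeds, and a group curve tends to start falling when its earliest members do. But the same people contribute to both curves, so being fast or slow should move both onsets together. To manufacture 120 ms, we would need beta onsets to be far more dispersed than alpha onsets, or an early subgroup to dominate beta alone. With 40 screened participants and baseline normalisation, some distortion is plausible, but creating the whole gap is unlikely.

Next we sketch the filters. Alpha's 4 Hz bandwidth blurs its envelope over roughly 250 ms, against roughly 70 ms for beta. An uncompensated causal filter could therefore delay alpha by much of our gap. With the usual offline zero-phase filtering, however, the blur spreads both ways and tends to pull the start of the alpha decline earlier, which works against the order we see.

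Finally, the written cue evokes a transient that can briefly prop up alpha amplitude and hide the start of its fall. This matters if we see an early alpha bump, in which case we should subtract each person's evoked response before taking envelopes.

Assuming zero-phase filtering and no such masking, we report a delay of about 120 ms, with beta first. We describe it as the onset difference in the group-averaged sensor envelopes, with an interval from resampling participants, without implying that everyone shows that exact lag.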